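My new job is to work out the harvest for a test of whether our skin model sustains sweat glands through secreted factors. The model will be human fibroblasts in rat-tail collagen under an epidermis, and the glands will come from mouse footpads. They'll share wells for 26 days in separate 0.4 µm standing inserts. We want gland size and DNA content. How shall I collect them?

That's a long time to rely on motile cells staying home. Anything that wanders onto a specimen gets measured with it, and a routine wash may remove the visible clues. Human fibroblasts on these glands would inflate both readings, and I'd be calling it a secreted effect.

Skin-model fibroblasts can indeed reach an adjoining 0.4 µm insert and overgrow its contents in three weeks or so. Reports conflict and the route is unexplained, so my harvest has to establish whether it happened here.

I'll photograph the glands where they lie, before rinsing. Next I'll stain the floor and both membrane faces for nuclei. I'll collect glands with any coating intact and run human-specific PCR, with skin model and unexposed glands as controls. Only then will I interpret size and DNA, showing the positive wells separately.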